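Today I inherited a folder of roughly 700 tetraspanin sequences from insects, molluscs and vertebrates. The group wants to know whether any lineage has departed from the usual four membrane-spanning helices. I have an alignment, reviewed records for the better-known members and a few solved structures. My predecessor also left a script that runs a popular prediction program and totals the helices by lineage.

Related sequences tend to fool a predictor in the same way. That matters here, because one repeated mistake would look exactly like a lineage that had lost a helix. General benchmarks remove such repetition, so the program's reputation tells me little. Having plenty of homologs for profiles, or a textbook fold, does not rescue me either.

Could I borrow somebody else's choice of tool? Probably not. What is known comes from older software applied to G protein-coupled receptors, and even there the rankings flip between labs without explanation. Tetraspanins might be unaffected, and I will have to find out directly.

I will extend the script to run several algorithms and score each against trusted members of every large subfamily. Then I will build a residue-by-residue consensus, giving predictors weights equal to their per-protein accuracies and experimental evidence a weight near 20. I will borrow a homolog's experimental topology only when it exceeds 40% identity and the alignment covers over 80% of my query and every helix. Before calling any lineage unusual, I will read its alignment and compare it with the reviewed records.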